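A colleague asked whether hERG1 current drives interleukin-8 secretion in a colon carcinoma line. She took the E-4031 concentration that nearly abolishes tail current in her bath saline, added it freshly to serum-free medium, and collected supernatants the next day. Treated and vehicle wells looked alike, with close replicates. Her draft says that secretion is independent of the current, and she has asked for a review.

The draft should say "inconclusive" for now. Blockers can weaken within minutes in medium, even when freshly added without serum, so these channels may have kept conducting. Whether E-4031 does so here needs testing.

Incubate the present dose and higher ones in the assay medium, both for 15 minutes and overnight with cells. Apply them under voltage clamp and compute percentage block as 100 × (1 − treated tail current / tail current in drug-free medium). Then assess secretion at doses that remain strongly blocking. Only a null at those doses supports her claim.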